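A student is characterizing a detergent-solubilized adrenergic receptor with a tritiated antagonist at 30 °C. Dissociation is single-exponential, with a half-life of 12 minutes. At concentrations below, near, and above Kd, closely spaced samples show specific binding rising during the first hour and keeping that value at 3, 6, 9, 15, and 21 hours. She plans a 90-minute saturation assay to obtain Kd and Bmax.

**When are five dissociation half-lives too few?**

They fall short when binding overshoots, apparently because sites slowly lose affinity. Digitonin-solubilized Sf9 M2 receptor at 30 °C binds [³H]N-methylscopolamine maximally near 20 minutes, settles lower by 9 hours, and needs about 15 hours of incubation.

**Does her receptor behave that way?**

It does not. Her binding rises and holds through 21 hours at every concentration, which dissociation data alone could not have established.

**How should she proceed?**

She should incubate for 90 minutes, comfortably beyond five half-lives, and fit the saturation curve as usual.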